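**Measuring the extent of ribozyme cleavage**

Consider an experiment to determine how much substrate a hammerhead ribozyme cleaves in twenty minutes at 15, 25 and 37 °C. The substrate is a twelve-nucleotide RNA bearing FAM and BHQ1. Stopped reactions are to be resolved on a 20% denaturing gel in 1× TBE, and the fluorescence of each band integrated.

In such a gel, the intact probe can retain over half the brightness of its product. A half-cleaved sample then appears about 60% cleaved without correction, but only about 20% cleaved if sevenfold quenching is assumed.

The proper weighting must be measured. Run equal loads from a reaction's start and plateau, scan unstained with linear detection, and subtract background. The product intensity gained, divided by the intact intensity lost, is the factor f. At each temperature, take product intensity P and intact intensity S and report P/(P + f × S).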